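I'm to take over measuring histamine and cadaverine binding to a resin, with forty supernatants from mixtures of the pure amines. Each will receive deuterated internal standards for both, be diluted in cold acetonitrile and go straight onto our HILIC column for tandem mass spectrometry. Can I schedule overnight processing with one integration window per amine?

Ion suppression comes to mind first, but the matched internal standards should compensate. I'm also assuming that each compound survives preparation as a single species, and reactive steps can break that assumption. Hot thiolate meant to demethylate a sulfur-bearing biaryl can instead remove a sulfur and close a ring.

These two amines ring a bell. Labelling with 1-pyrenesulfonyl chloride can turn histamine into three fluorescent, doubly labelled forms of equal mass, one eluting just after cadaverine. With that method I'd need to find and sum them all.

But those forms are made by the labelling reaction, and my samples are only diluted and injected. There are no derivatives to chase. I'll set one window per amine, take each area relative to its internal standard and queue the batch.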